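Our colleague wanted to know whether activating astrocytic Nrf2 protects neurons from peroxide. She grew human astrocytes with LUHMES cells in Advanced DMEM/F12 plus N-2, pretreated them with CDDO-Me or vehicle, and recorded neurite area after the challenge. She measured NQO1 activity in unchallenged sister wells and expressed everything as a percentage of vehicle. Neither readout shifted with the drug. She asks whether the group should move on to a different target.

These data cannot justify dropping Nrf2, because the controls may already be activated. This medium can raise astrocytic Nrf2 activity even without neurons, cAMP or GDNF, leaving Keap1-directed drugs nothing to add. Percentages of vehicle hide that.

She should compare vehicle and CDDO-Me in astrocytes alone across maintenance medium, her current medium and Neurobasal/B-27, without rescaling each control. High basal NQO1 with no induction calls for changing the base. Neurobasal/B-27 is unproven in co-culture, so she must verify differentiation and induction there, then repeat the peroxide challenge before judging the target.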